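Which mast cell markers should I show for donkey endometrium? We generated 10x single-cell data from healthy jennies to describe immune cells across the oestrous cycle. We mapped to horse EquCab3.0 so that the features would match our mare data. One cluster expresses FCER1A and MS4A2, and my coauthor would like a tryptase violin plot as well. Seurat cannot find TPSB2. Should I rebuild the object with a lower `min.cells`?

Try `VlnPlot(obj, features = "RET")` first. Your donkey reads have inherited the horse gene names, and tryptase seems to be misnamed RET there, reportedly in NCBI release 103. Lowering a threshold or hunting through LOC identifiers cannot uncover a gene that is already present under the wrong symbol.

Back up your cluster assignment with LTC4S, HPGDS and GATA2, then see whether RET, or some other implausible gene, is among its best markers by fold change. It should appear in your FCER1A and MS4A2 cells.

Above all, verify the product before renaming it, because your annotation version might be fine. Pull that feature's protein from the reference you mapped to and run an alignment with human tryptases. Expect extensive homology, all three catalytic residues (histidine, aspartate and serine) and about 275 amino acids. The real kinase is roughly four times as long.

With that confirmed, title the violin "tryptase (annotated as RET)" and update the mapping before orthologue conversion or pathway enrichment. Avoid calling it TPSB2 specifically, as this indirect evidence fits TPSAB1 too.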